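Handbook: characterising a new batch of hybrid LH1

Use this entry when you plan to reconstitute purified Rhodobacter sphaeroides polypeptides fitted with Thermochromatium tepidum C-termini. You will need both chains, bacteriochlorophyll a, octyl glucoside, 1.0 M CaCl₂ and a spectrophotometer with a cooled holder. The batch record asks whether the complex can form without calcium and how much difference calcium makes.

1. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, adding no salt. This step matters most. The hybrid assembles weakly without calcium around 0.02 M ionic strength, but around 0.06 M it can appear wholly calcium-dependent. Never substitute phosphate, which precipitates calcium.
2. Total the ionic strength as I = ½Σcz², using each ion's molarity and charge. The buffer gives 0.014 M, and any chelator adds more.
3. Mix the matched α and β chains with pigment. Dilute the detergent from 0.9% through 0.75% to 0.64%, watching the 820 nm band to confirm that subunits form.
4. Prepare three portions with no addition, 5 mM CaCl₂ or 15 mM NaCl. The last matches the calcium tube's ionic strength.
5. Chill to 4 °C to form LH1, then scan. Expect roughly three times as much with calcium.
6. Test any saltier buffer on the hybrid itself, because wild type can assemble where the hybrid fails.
7. Record a calcium gain as enhancement if calcium-free LH1 forms. Otherwise, enter "not detected without calcium" and the ionic strength.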